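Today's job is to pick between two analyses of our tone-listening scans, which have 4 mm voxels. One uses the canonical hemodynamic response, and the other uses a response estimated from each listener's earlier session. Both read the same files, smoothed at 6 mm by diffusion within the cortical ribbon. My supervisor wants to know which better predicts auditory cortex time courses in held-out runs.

Coarse voxels and ribbon-limited diffusion make me pause, because that combination averages many fewer voxels than a volumetric Gaussian of equal FWHM. If I were ranking those two smoothers, I'd need an unsmoothed baseline and a Gaussian with equivalent noise reduction.

But both models read the same smoothed files, so neither can gain from lighter averaging. I'll do the ordinary thing: fit each on the training runs, calculate held-out prediction error in the same voxels, and compare the paired errors across listeners. The conclusion will concern response models under this preprocessing.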